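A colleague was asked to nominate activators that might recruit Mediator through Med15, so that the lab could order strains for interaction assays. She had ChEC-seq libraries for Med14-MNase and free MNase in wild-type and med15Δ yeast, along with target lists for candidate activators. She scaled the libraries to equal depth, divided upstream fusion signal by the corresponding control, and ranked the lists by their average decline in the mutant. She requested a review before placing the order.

Dividing by the genotype-matched control is what nearly everyone would do first, but the shortlist should wait. Losing Med15 can affect the promoter driving free MNase, as well as the chromatin it cuts. Wherever scaled control signal doubles, unchanged binding appears to drop by one log2 unit. Her ranking could therefore favor activators whose targets simply became easier for free enzyme to cleave.

She should compare both proteins across genotypes on a western blot and superimpose the scaled control tracks. A difference in either calls for rescoring:

1. Sum the 500 bp upstream of each transcription start, respecting strand, as U.
2. Sum the 500 bp centered on the same gene's transcription end as T. This accessible, normally unbound region received the same enzyme dose.
3. Convert to counts per million, average concordant replicates, and compute E = log2(U/T).
4. Compare mutant and wild-type E for each target list.

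Free-MNase E belongs beside these scores, without subtraction or division. It should be low and stable, and lists where it moves as much as the fusion cannot support a nomination. Gene ends must not selectively change accessibility. Because validation of this approach is limited, she should confirm the leading losses by ChIP.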